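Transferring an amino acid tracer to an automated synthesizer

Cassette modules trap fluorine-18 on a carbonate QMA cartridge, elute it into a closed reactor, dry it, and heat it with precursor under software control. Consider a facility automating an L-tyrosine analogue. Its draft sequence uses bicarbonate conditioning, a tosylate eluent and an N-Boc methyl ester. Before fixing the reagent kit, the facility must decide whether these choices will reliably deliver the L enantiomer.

Build the kit around an N-trityl tert-butyl ester. Such precursors can preserve configuration almost completely even with hydroxide, probably because the alpha proton is shielded and less acidic. Expect a moderate loss with a Boc tert-butyl ester and nearly racemic product with a Boc methyl ester. If the tracer must be a methyl ester, consider trityl protection or esterification after labeling, and validate either route.

Tosylate is a poor substitute for this choice. In a module, as at the bench, it displaces basic anions into the reactor. Bicarbonate conditioning makes that eluate more basic than water rinsing does. For tosylate elution, program these steps:

1. Rinse the 46 mg cartridge with only 2 mL of water.
2. Load the fluoride and wash with 0.5 mL of anhydrous methanol.
3. Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
4. Dry for 5 minutes at 60 °C under argon and reduced pressure.
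5. Deliver precursor in 0.5 mL of anhydrous acetonitrile, initially heating for 5 minutes at 85 °C.

Screen other conditioning without radioactivity by passing 4 mg of the salt in 0.5 mL of water through spare cartridges and comparing inlet and outlet pH. If the resin is converted to a nonbasic counterion, check labeling yield too.

Confirm that chiral HPLC separates a racemic standard, then calculate enantiomeric excess from precursor and product peak areas as ee = 100 × (S − R)/(S + R). If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a standard of known ee alongside. A large loss calls for different protection before any adjustment of elution.

These checks matter because aqueous pH only suggests basicity in acetonitrile, and conditioning's effect on ee is inferred. Ring substitution and labeling conditions may also influence the precursor ranking.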